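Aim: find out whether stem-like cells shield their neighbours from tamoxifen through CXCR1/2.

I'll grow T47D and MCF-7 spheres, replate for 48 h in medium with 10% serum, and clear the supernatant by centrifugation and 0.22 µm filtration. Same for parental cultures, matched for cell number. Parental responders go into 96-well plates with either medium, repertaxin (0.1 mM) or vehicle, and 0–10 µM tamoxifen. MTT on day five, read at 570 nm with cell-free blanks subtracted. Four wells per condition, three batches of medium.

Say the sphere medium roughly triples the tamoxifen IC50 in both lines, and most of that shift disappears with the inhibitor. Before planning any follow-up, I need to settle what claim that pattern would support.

Let's start with the inhibitor, because 0.1 mM repertaxin is high enough to make us wonder whether toxicity could mimic restored sensitivity. Our plate already tests that, since we have repertaxin without tamoxifen, and full curves with repertaxin in parental medium. If we normalise each curve to its own zero-tamoxifen wells, a proportional loss of cells leaves the IC50 unchanged, while general sensitisation moves it in both media. To erase most of a threefold shift, a nonspecific effect would have to be large, and we should see it in the parental arm. An off-target action confined to sphere medium is possible, but less likely than the intended one.

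Next, we ask who made the medium. Spheres are mixed populations, and 48 hours in serum allows some differentiation. That doesn't undermine the comparison, which usefully puts both cultures in the same medium, but it means our source is sphere-derived cells, whose stemness we haven't measured.

Provided repertaxin leaves the parental-medium IC50 roughly where it was, we can claim that sphere-derived cells from both lines release soluble activity that reduces tamoxifen sensitivity in parental cells, as measured by MTT, and that most of this protection is repertaxin-sensitive, consistent with CXCR1/2 signalling. That supports the shielding hypothesis and justifies following it up. It doesn't yet identify IL8, since other chemokines use these receptors, so we would next neutralise IL8 and knock down the receptors in the responders.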